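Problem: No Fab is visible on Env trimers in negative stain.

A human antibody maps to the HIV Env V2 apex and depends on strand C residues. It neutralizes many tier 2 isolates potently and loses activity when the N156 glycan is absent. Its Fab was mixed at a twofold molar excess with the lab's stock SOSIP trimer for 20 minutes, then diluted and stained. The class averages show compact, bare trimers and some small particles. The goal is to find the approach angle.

Add more Fab, incubate longer and use a trimer from a strain that the antibody neutralizes well. These ordinary remedies are the right ones here.

Bare trimers call for a different antigen when a V2 antibody needs the occluded-open state, in which protomers rotate apart but remain assembled. Such antibodies tend to neutralize tier 2 isolates weakly and improve when N156 is lost. For them, a stabilized N156Q trimer can reveal complexes, once its PGT145 binding and its integrity by EM have been checked.

This antibody needs N156 and is potent against tier 2 isolates. It behaves like a canonical apex antibody that favors closed Env, so removing the glycan would probably weaken binding.

Keep both N156 and N160. Confirm that the Fab binds your chosen closed trimer, incubate overnight with a larger excess, and dilute just before staining. Fix lightly if the complex falls apart on dilution. During classification, look for a single Fab at the apex, which is easy to miss in top views.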